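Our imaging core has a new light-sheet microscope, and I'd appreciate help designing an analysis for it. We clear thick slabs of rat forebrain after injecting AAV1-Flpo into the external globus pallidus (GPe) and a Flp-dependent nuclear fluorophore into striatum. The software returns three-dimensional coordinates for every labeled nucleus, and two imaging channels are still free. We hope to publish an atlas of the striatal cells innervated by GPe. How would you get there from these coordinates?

Use a free channel for mu-opioid receptor, and compare how your nuclei, GPe terminals and retrogradely traced cells divide between striosomes and matrix. Simply plotting the coordinates leaves direction unresolved, because AAV1 can also reach striatal nuclei backward from GPe. Large as that return projection is, the labeling appears to be mostly transsynaptic. Other groups' experience is mixed, though, so validate it before building the atlas.

1. Standardize the injections. AAV1-Flpo at 7 × 10^12 vg/mL can be enough. Leave a week before the reporter and more than two weeks afterward.
2. Build a retrograde reference from additional rats given 5% FluoroGold at the identical GPe site four or more days before perfusion. Expect similar densities in the two compartments. Use ordinary sections if your clearing or optics are unsuitable for FluoroGold.
3. Build an anterograde reference by separately labeling pallidal axons. Expect around fivefold more boutons per unit of matrix. Confirm by confocal microscopy that they carry VGAT rather than VGluT1 or VGluT2, as motor cortex and thalamus also target matrix preferentially.
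4. Segment striosomes wherever the antibody has penetrated fully. Pair each with adjoining matrix of equal volume, keeping both within the territory the reporter reached.
5. Compute matrix/(matrix + striosome) from the counts, with one value per rat. Nuclei distributed like FluoroGold suggest backward transport, while a pronounced shift toward the boutons supports forward, transsynaptic transfer.
6. Report (1 − viral fraction)/(1 − tracer fraction) as an approximate upper limit on the retrograde share of counted nuclei. It treats all striosomal nuclei as retrograde, and presumes both FluoroGold-like sampling by retrograde AAV1 and equal reporter performance across compartments.
7. Image a constitutive reporter packaged in the same capsid. If it avoids striosomes, your matrix bias could reflect viral preference.

If the checks pass, present an atlas of putative GPe recipients, since only optogenetic recording can prove input to a given cell. Repeat the validation for any pathway you add, choosing a feature for which the two routes predict different distributions.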